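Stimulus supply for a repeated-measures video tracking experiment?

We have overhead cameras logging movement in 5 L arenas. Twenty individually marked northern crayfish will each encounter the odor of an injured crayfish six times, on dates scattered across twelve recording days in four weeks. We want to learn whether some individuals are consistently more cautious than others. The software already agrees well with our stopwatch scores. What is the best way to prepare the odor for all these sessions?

Make one pooled batch of wound rinse, freeze it in daily portions and dilute each after thawing. It stays active for about a month. Using a new donor for every recording day would kill twelve animals instead of three, and differences among donors could make a consistent subject look erratic.

1. Take three donors, including a male and a female. Chill them for ten minutes and kill them by splitting the midline. Avoid chemical anesthetics.
2. Cut through each animal at both claw palms and three abdominal joints. Rinse each of the ten faces with 10 mL of water, collecting 100 mL per donor.
3. Filter and pool everything. Dispense 15 mL portions, which leaves you several spares, and put them at −20°C immediately.
4. Thaw one per recording day and add 135 mL of water. Use it within about 3.5 hours and throw out the rest.
5. Add food odor and track a five-minute baseline. Require at least 30 seconds of movement, because a resting animal cannot slow down.
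6. Add food odor again, deliver 10 mL of diluted cue within about 5 cm of the crayfish, and track five more minutes.
7. Score time moving as (after − before)/before.

Exposure equals donors per liter of working solution times dose volume divided by arena volume. Yours is 1 × 0.010/5, or 0.002 donors per liter. About a tenth of that should still give a full response, so you have a safety margin.

Success with frozen cue varies between labs, so verify that your batch gives more negative scores than water. Keep water trials going throughout the four weeks and watch for a shrinking gap. Since repeated exposure might also weaken responses, include some previously unexposed animals near the end. A strong dose can conceal partial loss of potency, and neither refreezing nor storage beyond about a month has been tested.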